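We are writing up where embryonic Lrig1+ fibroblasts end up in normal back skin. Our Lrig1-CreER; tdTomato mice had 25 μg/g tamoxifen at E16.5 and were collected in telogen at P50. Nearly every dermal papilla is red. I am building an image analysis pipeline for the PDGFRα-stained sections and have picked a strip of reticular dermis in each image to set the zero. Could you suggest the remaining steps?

Using reticular dermis as the blank follows the usual two-lineage model, but here it would erase real labelling. Only sparse induction stays mainly in arrector pili and dermal papilla. Yours looks efficient, so expect papillary label, a heavily labelled dermal sheath, reticular fibroblasts and a few Sca1+ cells in an otherwise largely negative adipocyte layer.

Set the intensity threshold on reporter-negative skin imaged identically, and measure leak in uninduced mice carrying both alleles. Confirm efficiency by counting one litter. Next, segment compartments anatomically, separating sheath from interfollicular cells and adipocytes from stroma. Have the pipeline return double-positive cells divided by all PDGFRα+ cells for each compartment and mouse, retaining animals with reticular signal.

Check deep cells with Sca1, since Dlk1 protein has disappeared by P50 and CD26 is no longer specific to papillary cells. If the paper claims separate lineages, include Dlk1-CreER induced at E16.5.

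Report your own reticular fraction without assigning it a mechanism. Existing evidence is thin, and the reason for this label remains unknown.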